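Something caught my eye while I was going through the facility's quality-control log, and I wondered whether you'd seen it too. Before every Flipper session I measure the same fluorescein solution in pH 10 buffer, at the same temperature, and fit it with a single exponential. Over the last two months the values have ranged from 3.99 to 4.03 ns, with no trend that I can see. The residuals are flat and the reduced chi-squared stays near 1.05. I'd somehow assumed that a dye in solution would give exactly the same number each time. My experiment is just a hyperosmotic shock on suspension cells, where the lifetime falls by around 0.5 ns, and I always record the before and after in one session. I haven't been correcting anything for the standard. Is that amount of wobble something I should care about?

No, that wobble is nothing to worry about. Your readings sit within 0.02 ns of 4.01 ns, or about half a percent, and agree with the expected value of roughly 4.0 ns for fluorescein in alkaline buffer. With flat residuals, a reduced chi-squared near 1.05 and no trend, that's the log of a stable instrument.

Even a perfectly stable dye won't return exactly the same number, because each fit uses a finite sample of photons and the instrument's timing varies slightly between days. Your 0.5 ns response is more than ten times the entire range of the standard, and recording before and after in one session largely cancels any daily offset anyway.

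You're right not to correct for it, as that would mostly add the standard's own noise to your data. Keep measuring it as you do now, and use the log to set a rough warning limit, say 3.95 to 4.07 ns. If a reading falls outside that, or you see a steady drift or structured residuals, repeat it with fresh solution and tell the facility if it persists. Otherwise, carry on with your shocks, and quote the standard's range in your methods as evidence of stability.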